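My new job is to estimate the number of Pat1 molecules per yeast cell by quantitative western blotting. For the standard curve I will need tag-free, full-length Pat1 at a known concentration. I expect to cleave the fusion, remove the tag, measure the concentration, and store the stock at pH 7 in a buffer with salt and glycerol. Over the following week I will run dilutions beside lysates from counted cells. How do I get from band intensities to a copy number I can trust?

Purified yeast Pat1 condenses even at submicromolar concentrations, so a tube can hold the right total amount without delivering it evenly. If condensates settle or are spun out after I measure the stock, my standard lanes will contain less than I think, and I will overestimate the copies per cell.

My storage buffer is no safeguard. Pat1 condensates resist NaCl and glycerol, with the reservation that doses beyond those screened could behave differently. I also can't assume that serial dilution will clear them. Arginine dissolves them, and fresh ones take less than day-old ones, so I need to act on cleavage day.

First I will cleave a small sample. One hour and 24 hours after it condenses, separate aliquots will receive buffer, NaCl, glycerol or graded amounts of arginine, with pH and protein concentration matched. I will image them, centrifuge them and compare supernatant with total protein on a gel. A denatured blot standard needs only to be intact and soluble. Before anyone borrows it for functional work, I will also assay activity against never-condensed protein in the same additives.

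Salt or glycerol will do if it really recovers the protein. Otherwise I will take the smallest effective dose of arginine and aim to add it within an hour. Carrying arginine through purification hasn't been shown to work as a procedure, so I will check cleavage and yield before scaling up.

Next I will spin the finished stock, quantify the supernatant against a matching blank, and immediately make single-use aliquots in SDS sample buffer. Within the blot's linear range, copies per cell equal the moles of Pat1 in a lysate lane, multiplied by Avogadro's number and divided by the cells loaded.

I will build the curve only from stock that I solubilized that day and quantified after spinning.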